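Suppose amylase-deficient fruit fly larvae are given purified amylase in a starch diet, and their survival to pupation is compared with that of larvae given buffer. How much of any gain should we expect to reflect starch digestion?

Crediting the whole gain to digestion would count any benefit of eating protein as catalysis. Inactive protein partly rescues pectinase-null leaf beetle larvae, so check for this in flies.

Let buffer survival be V, the protein benefit P, and the catalytic benefit C. Inactive protein gives V + P, and active enzyme gives V + P + C. Expect digestion to explain the total gain minus P.

Pilot albumin against buffer to size the groups. Then, with protein masses matched, estimate P as albumin minus buffer, and C as active amylase minus boiled, verifiably inactive amylase.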